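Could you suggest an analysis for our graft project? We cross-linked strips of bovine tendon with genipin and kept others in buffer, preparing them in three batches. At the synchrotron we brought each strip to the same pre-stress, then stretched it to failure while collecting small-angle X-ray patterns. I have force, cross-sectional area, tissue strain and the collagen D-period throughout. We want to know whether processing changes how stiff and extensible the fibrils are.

Most people would begin by calculating (D − D₀)/D₀ from each strip's period at pre-stress, D₀. That can mislead if processing moves D₀, because a fibril that starts shorter shows more strain on reaching the same period. Heavy methylglyoxal treatment can remove 1–2 nm in rat-tail tendon, where native fibrils extend only a little over 2 nm before yield. That evidence is limited and may not transfer to genipin, so measure your own shift.

1. Compare D₀ between groups before anything else, judging the difference against your controls' extension to yield. If it is negligible, ordinary strain will do.

2. If it matters, plot stress against absolute D for every strip. Using D − D₀ retains the offset, while borrowing the control baseline can give loaded fibrils negative strains.

3. Compare D at tissue yield, defined throughout by a 0.2% strain offset. Inspect the peaks, which can broaden or split beyond yield. Fit split peaks with two Gaussians to separate loaded and relaxing populations.

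4. Calculate Δextension = ΔD_yield − ΔD₀, where Δ is treated minus control, with a confidence interval for each term. Only ΔD_yield can show that processed fibrils reach a longer period.

5. Take stiffness as the maximum slope of smoothed fibril stress against D, in MPa/nm. Provided the matrix bears negligible load, fibril stress is tissue stress divided by fibril area fraction, which you should determine for your tendon. Modulus is stiffness times D₀, so it carries a small baseline effect.

6. Include batch as a factor in the comparisons, because stresses can vary substantially between preparations.

Give percentage strain alongside as a valid description of extension from mounting, and check your interpretation by converting back with D = D₀(1 + strain). Even if the groups reach equal periods, their molecules need not be equally strained.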